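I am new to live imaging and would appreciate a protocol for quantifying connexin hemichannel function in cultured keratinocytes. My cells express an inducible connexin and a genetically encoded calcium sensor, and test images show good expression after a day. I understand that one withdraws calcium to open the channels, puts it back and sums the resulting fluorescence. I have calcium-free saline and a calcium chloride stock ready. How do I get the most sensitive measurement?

These traces arise in two stages. Returning calcium probably enters through hemichannels before closing them, producing a spike in the first 20 seconds. The cell then generates a much broader wave, perhaps from internal stores, that peaks a few minutes later. Your sum depends mainly on this wave.

Withdrawing as much calcium as possible can therefore backfire. Even 20 µM can be low enough to leave only the spike and little sensitivity. Supplement your saline to 60 µM as a first choice. Because that boundary is poorly mapped, try levels on either side, with and without 100 µM flufenamic acid. Select one where the wave survives and the blocker makes the clearest difference.

For each measurement, give a fresh confluent culture 15 minutes in that saline at room temperature. Collect 20 seconds of baseline, bring calcium to 2 mM for ten minutes, then apply about 0.4 µM ionomycin to confirm that the sensor had headroom. Subtract baseline, average across cells, scale to the ionomycin peak, and integrate between the two additions. Run uninduced cells alongside.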